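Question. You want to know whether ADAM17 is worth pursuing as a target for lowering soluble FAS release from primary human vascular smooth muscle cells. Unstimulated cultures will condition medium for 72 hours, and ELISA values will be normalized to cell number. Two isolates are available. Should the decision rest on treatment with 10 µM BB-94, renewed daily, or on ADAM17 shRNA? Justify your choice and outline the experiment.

Model answer. Either treatment might leave fewer cells to release FAS, but normalization accounts for that. More important is that one option would let a drug's failure eliminate its target from a slow, continuous process. That inference holds only if the drug stops the relevant reaction throughout, which potency in brief, stimulated assays does not establish.

Here, FAS accumulating despite BB-94 would make ADAM17 look marginal, and a useful target would be abandoned. In these cells, BB-94 does leave most multi-day FAS shedding intact, even at this dose with daily renewal, although ADAM17 contributes substantially. GM6001 behaves similarly, and the reason is unknown.

The decision should therefore rest on stable knockdown. Use two independent lentiviral shRNAs with untransduced, empty-vector and non-targeting controls, in at least three biological replicates and both isolates. Confirm depletion by western blot at the start and end of collection. For support, overexpress the natural inhibitors TIMP-1, TIMP-2 and TIMP-3 separately, checking for apoptosis; suppression by TIMP-3 alone fits ADAM17. Pursue the target if both shRNAs lower soluble FAS.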